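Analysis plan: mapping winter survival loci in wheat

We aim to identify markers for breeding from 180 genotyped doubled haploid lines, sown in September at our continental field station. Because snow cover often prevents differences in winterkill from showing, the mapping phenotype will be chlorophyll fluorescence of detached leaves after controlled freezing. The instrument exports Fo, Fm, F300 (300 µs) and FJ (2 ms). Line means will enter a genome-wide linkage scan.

Undamaged leaves will be harvested in February, following prolonged frost and preceding regrowth. Sampling straight after hardening would risk mapping a trait barely related to survival.

Before mapping, we will correlate line means for dissipation, Fo²/Fm, with these phenotypes:

- Trapping is T = Fo − Fo²/Fm.
- Electron transport is T(Fm − FJ)/(Fm − Fo).
- Reaction-center density is T(FJ − Fo)/[4(F300 − Fo)].

Unless every correlation is negative, we will suspect incomplete acclimation and harvest again later. Since this criterion has limited validation, whole-plant freezing tests will verify lines carrying contrasting alleles.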